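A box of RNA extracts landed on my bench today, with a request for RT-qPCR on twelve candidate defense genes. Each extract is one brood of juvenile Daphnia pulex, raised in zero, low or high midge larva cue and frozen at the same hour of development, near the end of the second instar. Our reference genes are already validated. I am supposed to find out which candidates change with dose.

My first instinct is ΔΔCt against the zero dose, but that assumes the broods were equally close to shedding. If high-dose broods lagged, any transcript that builds up before the molt would give me a convincing downward dose response.

I will add two assays to every extract, kkv and nvd1, since both go from low in postmolt to high in premolt. For each, I will calculate reference Ct minus marker Ct, then plot one marker against the other with points labeled by dose. If clusters appear, I will compare doses only inside a cluster where each is replicated, recording any broods left out.

The first principal component of those two values becomes my phase score. For each candidate's normalized Ct, I will compare linear models `~ phase + dose` and `~ phase`, and see how far adjustment moves the estimates. Doses with no overlap in score cannot be disentangled from phase.

Staging by qPCR this way is untested, so I should confirm that the two markers rise together in my extracts.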